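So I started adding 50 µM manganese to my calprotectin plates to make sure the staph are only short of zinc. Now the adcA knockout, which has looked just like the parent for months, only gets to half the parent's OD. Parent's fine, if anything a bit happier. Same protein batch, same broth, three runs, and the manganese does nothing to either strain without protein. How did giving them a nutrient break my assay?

The manganese has probably changed which zinc importer your cells need. Calprotectin has two metal sites: one binds zinc, while the other binds either manganese or zinc. Your knockout normally keeps up by using Cnt and its metallophore, staphylopine. But staphylopine binds other metals too, so manganese left free may hinder that route, while the parent still has AdcA. This mechanism isn't proven, and manganese may also be toxic when cells are short of zinc. Your protein-free control can't exclude either, because zinc is plentiful there.

The other possibility is that both strains were limited by manganese, which hid the difference in zinc uptake. With that relieved, the parent grows a little better and the knockout runs into its zinc limit.

Check your existing raw ODs first: if the parent barely gained and the knockout really halved, interference or toxicity is the better bet. Then I'd run both strains at 0, 1, 5, 15 and 50 µM manganese with your usual calprotectin. If the parent improves while the knockout plateaus, you've unmasked a zinc defect. If the knockout's own OD falls as manganese rises, manganese is hurting it. Include zinc add-back and the complemented strain if you have it, remembering that enough zinc simply saturates the protein.

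To measure AdcA's contribution against calprotectin, go back to wild-type protein with fixed, low metals, such as 1 µM each of added manganese and zinc. Your earlier results stand, and 50 µM is a separate condition. Calprotectin with the manganese site knocked out also leaves manganese free, so it can produce the same defect.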